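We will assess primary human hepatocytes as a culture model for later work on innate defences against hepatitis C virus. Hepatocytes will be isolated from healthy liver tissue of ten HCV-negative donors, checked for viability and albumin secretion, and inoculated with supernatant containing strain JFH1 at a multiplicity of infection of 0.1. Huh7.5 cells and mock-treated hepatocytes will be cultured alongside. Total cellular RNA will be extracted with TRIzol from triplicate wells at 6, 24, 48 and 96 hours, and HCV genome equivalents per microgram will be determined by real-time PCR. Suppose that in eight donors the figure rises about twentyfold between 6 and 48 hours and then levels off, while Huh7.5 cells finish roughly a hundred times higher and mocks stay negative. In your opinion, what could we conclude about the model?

If this result were to mislead you despite clean mocks and healthy Huh7.5 infection, the likeliest culprit would be the inoculum. JFH1 stocks contain far more genomes than infectious units, so even a multiplicity of 0.1 can leave plenty of RNA on or inside hepatocytes, and PCR cannot distinguish it from new RNA. However, that material is already counted at 6 hours and should then persist or decay. To give your result, cell-associated input would have to increase twentyfold. Even if you left the inoculum on, steady uptake from 6 to 48 hours would give only about eightfold, and saturation and decay should reduce that. Carryover probably raises your baseline and makes you underestimate the amplification.

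The other thing your initial checks could miss is a shrinking denominator, since primary hepatocytes deteriorate in culture and you express genomes per microgram of RNA. But you would need to lose about 95% of the cellular RNA within two days while retaining the viral RNA. That would be obvious from the monolayers and extraction yields, and ordinary deterioration comes nowhere near it.

I would conclude that hepatocytes from most donors, eight of ten here, support JFH1 entry and RNA replication, at a much lower level than Huh7.5 cells. That gap is unsurprising, because Huh7.5 cells are unusually permissive and defective in RIG-I signalling. The model is a reasonable basis for your innate defence work, with 6 to 48 hours as the informative window and donor variation to be expected. The plateau is compatible with innate restriction, but could also reflect limited spread or declining differentiation, and these measurements do not establish release of infectious virus. Those are questions for the next stage and do not undermine the evidence for replication.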